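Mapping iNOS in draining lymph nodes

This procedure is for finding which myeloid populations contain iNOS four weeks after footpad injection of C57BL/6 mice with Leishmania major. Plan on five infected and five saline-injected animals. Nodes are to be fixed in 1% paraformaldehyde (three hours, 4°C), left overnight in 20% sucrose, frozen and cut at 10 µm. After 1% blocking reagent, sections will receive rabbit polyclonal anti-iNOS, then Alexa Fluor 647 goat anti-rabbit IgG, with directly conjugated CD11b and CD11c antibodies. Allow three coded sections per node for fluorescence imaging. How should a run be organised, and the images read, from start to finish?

Let's start with what else could light up the iNOS channel. Infected nodes are rich in Fc receptors and mouse immunoglobulin, and a polyclonal can recognise unrelated proteins, so saline nodes alone don't establish specificity. To change our map, though, that binding would have to mimic bright cytoplasmic staining in clusters of myeloid cells. At four weeks, C57BL/6 mice express iNOS strongly, and far-red autofluorescence is low. With ordinary blocking and a secondary cross-adsorbed against mouse and the marker antibodies' host species, real signal should dominate.

We could also assign one cell's iNOS to its neighbour, since 10 µm can include overlapping cells. That matters inside tight clusters, but confocal slices and a nuclear stain should resolve enough cells to identify the main populations.

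So we run it as planned. We fix, cryoprotect and freeze the popliteal nodes identically, cut three well-spaced sections each, and put both groups in every staining batch. We block, permeabilise lightly, apply anti-iNOS, wash, apply the secondary, wash again, and add CD11b, CD11c and the nuclear stain. Adjacent infected sections get non-immune rabbit IgG or no primary, and single stains check bleed-through. We fix imaging settings and thresholds from those controls, sample fields systematically, and score iNOS-positive cells as CD11b-only, CD11c-only, double-positive, neither or unresolved. For each mouse, we report both each population's share of the iNOS-positive cells and the fraction of that population that is positive. We expect little in saline nodes and focal staining in infected ones, mostly in CD11b-positive cells, many also carrying CD11c. That fits inflammatory monocyte-derived cells, although these two markers alone don't separate dendritic cells from macrophages.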